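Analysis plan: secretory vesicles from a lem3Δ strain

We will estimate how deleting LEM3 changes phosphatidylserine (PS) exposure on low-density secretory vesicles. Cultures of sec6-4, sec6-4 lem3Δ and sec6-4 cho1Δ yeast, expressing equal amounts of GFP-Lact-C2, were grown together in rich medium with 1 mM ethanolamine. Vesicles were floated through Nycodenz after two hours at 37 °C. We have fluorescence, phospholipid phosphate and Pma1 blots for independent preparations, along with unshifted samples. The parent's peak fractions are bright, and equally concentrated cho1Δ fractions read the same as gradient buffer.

The primary outcome will be the ordinary ratio of mutant to parent fluorescence per phospholipid.

That ratio misleads when vesicles carry fluorescence even without PS, as can happen to a substantial degree after growth in synthetic medium. The extra signal enters both readings and makes any loss look smaller. Here the cho1Δ vesicles, which contain no PS and came from the same medium, read no higher than buffer. There is therefore no detectable vesicle background to remove.

The analysis will proceed as follows.

1. We will confirm that each gradient has a phospholipid peak that coincides with Pma1 and is missing from the unshifted sample. Preparations without a clean peak cannot be interpreted.

2. We will subtract the usual buffer blank and divide fluorescence by phospholipid phosphate in the peak and neighbouring fractions, choosing fractions by the same rule for all strains.

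3. Within each preparation, we will divide the lem3Δ value by the parent value and report this ratio, r, as relative exposed PS. The general expression is (r − b) / (1 − b), where b is the cho1Δ signal as a fraction of the parent's. With b at zero, it equals r.

4. We will give the mean and confidence interval across independent preparations. Fractions from one gradient will not count as separate replicates.

5. We will test the mutant against both the parent and cho1Δ. If it matches cho1Δ, we will report no detectable exposed PS.

Assuming that the probe responds linearly, a signal one-fifth lower will be read as about one-fifth less exposed PS. The conclusion will apply to low-density vesicles only, and we will not attribute a decrease to impaired flipping without measuring total vesicle PS. Any later change of medium will require a fresh cho1Δ measurement.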